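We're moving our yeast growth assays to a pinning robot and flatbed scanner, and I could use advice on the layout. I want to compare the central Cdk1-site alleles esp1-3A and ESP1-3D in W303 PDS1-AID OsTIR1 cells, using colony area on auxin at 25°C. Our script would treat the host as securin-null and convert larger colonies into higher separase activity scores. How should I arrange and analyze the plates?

Reserve positions on every plate for centromeric wild-type ESP1 and empty vector, and let that pair set the sign of your score. These depleted cells are limited by excess separase activity, however you record their growth. Expect extra ESP1 and 3D to shrink colonies and 3A to restore size partly, so your script would probably rank them backward. Drop the null label too, since both alleles harm pds1Δ.

1. Use a host with intact CDC55, which the 3A rescue requires.
2. Grow controls and matched allele constructs under selection, adding a known mild hypomorph if you have one.
3. Pin dilute, equal inocula in randomized replicate positions, with and without 500 µM indole-3-acetic acid.
4. On each medium, compare extra ESP1 with vector, then divide each allele's median area by the wild-type ESP1 median.

Have the script withhold activity calls if extra ESP1 helps or does nothing. When it shrinks colonies only on auxin, label auxin ratios clearly above one "probably less active" and those clearly below one "probably more active."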